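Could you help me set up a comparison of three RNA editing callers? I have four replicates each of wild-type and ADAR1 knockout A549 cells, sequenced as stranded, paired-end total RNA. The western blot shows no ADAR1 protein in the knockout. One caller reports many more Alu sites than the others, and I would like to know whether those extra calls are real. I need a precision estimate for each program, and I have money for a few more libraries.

Spend that money on an ADAR1/ADAR2 double knockout. Even with ADAR1 completely gone, ADAR2 may keep up nearly half of the editing in Alu clusters, mostly within introns. Scoring those survivors as errors would punish your most sensitive caller.

First, pool the wild-type replicates. For each caller, join same-type mismatches lying within 100 nucleotides and require five sites per cluster. Isolated sites need their own benchmark.

Next, measure E = G/(A+G) over identical reference adenosines in all three genotypes, setting aside regions with thin coverage. Score a cluster true if 1 − E(double)/E(wild type) reaches 0.85, false if it barely changes, and ambiguous otherwise. Report true/(true + false) alongside the ambiguous count. Your current knockout tells you which true clusters depend on ADAR1, but it gets no say in precision.

Finally, test whether this matters in A549, since not every group finds a large residual. Run discovery on each knockout separately. Any surplus of A-to-G clusters over C-to-T and G-to-A controls in the single knockout reflects remaining editing, and the double should show none.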